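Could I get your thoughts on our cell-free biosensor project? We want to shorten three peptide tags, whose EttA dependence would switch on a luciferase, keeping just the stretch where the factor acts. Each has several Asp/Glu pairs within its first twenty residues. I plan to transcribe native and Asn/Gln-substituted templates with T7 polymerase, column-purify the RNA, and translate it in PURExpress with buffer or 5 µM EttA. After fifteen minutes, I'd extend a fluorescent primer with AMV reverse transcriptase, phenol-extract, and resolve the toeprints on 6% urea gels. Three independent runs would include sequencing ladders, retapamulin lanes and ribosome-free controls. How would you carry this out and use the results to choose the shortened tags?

A toeprint appears only when a ribosome stays on the message firmly enough to stop reverse transcriptase. Initiation complexes and ribosomes arrested by antibiotics or arrest peptides meet that requirement. Ribosomes translating early Asp/Glu-rich sequences may not, because acidic residues can destabilise the complex while the nascent chain is still short, causing translation to abort. If EttA prevents this loss, it could strongly increase protein output without relieving any visible stall. Acidic sequences may also cause true pauses, but the clearest band need not mark the event that controls output.

The planned controls address other risks. Ribosome-free lanes reveal stops caused by RNA structure, and the Asn/Gln templates test dependence on acidic residues. Background EttA should be minimal in a purified system, which also supplies the ATP it needs. Retapamulin confirms initiation and locates the start, but its deliberately trapped complex says nothing about whether ribosomes survive the acidic stretch.

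Even a genuine toeprint does not define a portable tag. The stop lies roughly 16 nucleotides downstream of the start of the P-site codon, while the responsible residues may extend back into the exit tunnel. Removing upstream sequence also changes nascent-chain length at the acidic motif and may alter initiation. A tag trimmed around a band could therefore lose its switch.

The best plan is to run the toeprints as supporting evidence, with one change: choose the tags from a small truncation series fused to luciferase and translated with and without EttA, alongside full-length and matched Asn/Gln versions. Trim from the C-terminal end, preserving the leader and the spacing from the start codon, and keep the shortest tag that retains induction and useful brightness, whether or not it gives a toeprint. Ribosome loss is a substantial risk rather than a certainty for these sequences, but selection by output should be reliable under either mechanism.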